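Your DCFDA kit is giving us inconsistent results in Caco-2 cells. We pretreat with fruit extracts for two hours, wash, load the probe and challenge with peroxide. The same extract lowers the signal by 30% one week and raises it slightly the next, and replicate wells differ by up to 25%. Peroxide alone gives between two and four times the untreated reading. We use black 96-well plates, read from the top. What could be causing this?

The likeliest cause is uneven cell numbers after washing, compounded by weekly differences in the monolayer, since Caco-2 antioxidant defences change as the cells differentiate. Fix the seeding density, days after confluence and passage range, wash gently with warm HBSS containing calcium and magnesium, and fill the outer wells with buffer only.

Next is the peroxide challenge. Dilute it fresh and apply it in HBSS, because pyruvate and serum in medium consume it. Check the stock at 240 nm (extinction coefficient 43.6 per molar per cm), then titrate from 50 to 1,000 µM and choose a dose below the plateau.

Probe loading also varies. Use a fresh aliquot at 10 to 25 µM for a fixed 30 to 45 minutes at 37 °C, in the dark, without serum or phenol red. Top reading works, but picks up leaked dye in the buffer, so wash after loading and keep timings identical. Black plates with clear bottoms let you read from below and inspect the cells.

Finally, polyphenols can generate peroxide in culture medium, especially DMEM, which could reverse the extract's effect. Use single-use frozen aliquots, diluted into HBSS with glucose just before dosing, and match the solvent across wells.

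To separate these, run one plate with six wells each of vehicle, peroxide, extract alone and extract plus peroxide, with no-probe and cell-free blanks. Read before the challenge and every five minutes for an hour, then stain with Hoechst or crystal violet. If normalising the slopes to the stain tightens the replicates, cell number is responsible. High starting fluorescence in vehicle wells points to the probe, a weak challenge with tight replicates to the peroxide, and a rise with extract alone to pro-oxidant activity.

Express results relative to each plate's peroxide control, include quercetin as a reference, and aim for CVs below 15%. If peroxide remains erratic, switch to 600 µM AAPH, which supplies radicals more steadily.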